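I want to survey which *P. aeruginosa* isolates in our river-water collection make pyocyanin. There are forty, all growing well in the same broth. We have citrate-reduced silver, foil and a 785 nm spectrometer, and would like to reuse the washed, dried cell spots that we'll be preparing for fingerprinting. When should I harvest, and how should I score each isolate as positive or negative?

You would be testing for an exported product in a sample from which the exported portion has been removed. Any signal then probably depends on cells being damaged during preparation and giving up what they still contain. A culture can have secreted plenty and have little left to give.

In your survey, washing discards the pyocyanin in the broth, and drying apparently releases the cells' own supply. The natural choice, waiting until the flasks are most colourful, could therefore make real producers score as negative.

Washed, dried cells can give a spectrum dominated by pyocyanin, but on a different schedule from the broth. For one laboratory strain the window is late exponential phase, about 6 hours, with insignificant signal at 3 hours and at 24, when the culture is blue-green. The evidence is narrow, and other isolates can give nucleobase bands instead.

Start each isolate at OD 0.15 and harvest at roughly 3, 6 and 24 hours. Adjust to OD 0.3, wash the cells from 1 mL three times, add 80 µL of colloid, and dry 10 µL drops for 90–180 minutes. Score a positive when the whole pattern reproducibly matches a pyocyanin standard on your colloid. Record the others as "not detected in dried cells", and assay their culture supernatants by extraction and absorbance before calling any a non-producer.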